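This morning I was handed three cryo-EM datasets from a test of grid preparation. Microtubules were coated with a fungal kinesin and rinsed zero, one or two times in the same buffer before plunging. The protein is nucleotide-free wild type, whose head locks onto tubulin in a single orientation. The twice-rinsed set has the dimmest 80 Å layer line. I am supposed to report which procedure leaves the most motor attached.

Most people would rank these by layer line intensity, and I see no reason to differ. I would hesitate if I were comparing mutants or nucleotides that might loosen a head's posture, because floppy motors dim the line while staying attached. Here the same locked head is on every grid, and rinsing changes only how many remain.

I will add up the spectra for each procedure, keeping segment counts and defocus alike, and compare the 80 Å intensities. I can report a dimmer line as lost motor and recommend the procedure with the brightest.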